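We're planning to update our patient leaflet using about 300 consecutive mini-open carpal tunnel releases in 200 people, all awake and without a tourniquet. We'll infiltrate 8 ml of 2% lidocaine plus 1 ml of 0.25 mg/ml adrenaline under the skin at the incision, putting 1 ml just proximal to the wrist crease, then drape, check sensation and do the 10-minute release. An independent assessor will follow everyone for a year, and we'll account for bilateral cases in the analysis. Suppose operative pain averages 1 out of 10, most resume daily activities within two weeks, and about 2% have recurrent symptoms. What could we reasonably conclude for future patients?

On its face, this says the operation is well tolerated awake, recovery is quick and recurrence in the first year is uncommon. Consecutive cases, independent assessment and allowance for bilateral surgery all support that reading.

The thing I'd pause over is the adrenaline. You have 0.25 mg in 9 ml, about 1:36,000, or nearly three times the usual 1:100,000 concentration. Could that leave the fingers ischaemic? It would have to shut down their arterial supply for many hours. But you're injecting under the skin at the wrist and proximal palm, while the palmar arches lie beneath fascia and are fed by both radial and ulnar arteries. Adrenaline's constriction is also incomplete and wears off over a few hours. I'd expect temporary blanching around the incision, with no threat to a normally perfused hand. And with everyone followed for a year, an ischaemic injury would hardly go unnoticed.

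There's no comparison group, so the leaflet should describe your own results without claiming they beat other techniques. Six or so recurrences in 300 hands also makes the 2% approximate, with a rough range of 1 to 4%.

So the straightforward reading holds. You can tell similar patients that pain during surgery is usually slight, averaging 1 out of 10, that most people resume daily activities within two weeks, and that symptoms return within a year in about 2 of every 100 operated hands.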